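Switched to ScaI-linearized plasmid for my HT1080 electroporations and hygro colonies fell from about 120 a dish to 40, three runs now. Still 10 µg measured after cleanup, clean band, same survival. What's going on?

Linearization itself may be the cause. In electroporated HT1080, pre-cut plasmid can give fewer stable colonies, possibly because free ends expose it to degradation. That isn't certain for your setup, so compare uncut and cut plasmid in one run with equal total DNA, and go back to circular if it still wins. If you need linear DNA, use about three times as many cells.

Also check whether ScaI is cutting your marker. It is usually chosen for its site in AmpR, but the common hygromycin resistance gene also has one. If that is your only site, you would still get a clean band and normal survival.

Search the full plasmid sequence, or double digest with ScaI and a known single cutter to locate the cut. If it is in or near the marker, switch to a unique backbone site 500 bp or more outside both expression cassettes, allowing for end trimming. Check PvuI carefully, since it can also cut hygro.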